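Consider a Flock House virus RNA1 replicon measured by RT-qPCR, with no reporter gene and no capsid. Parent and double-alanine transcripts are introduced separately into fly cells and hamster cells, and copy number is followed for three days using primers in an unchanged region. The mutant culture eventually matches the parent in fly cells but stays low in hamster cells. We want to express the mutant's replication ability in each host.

The primers count every genome, so measured copy number is N = M + W, where M is mutant and W is wildtype arising through copying errors or contamination.

During approximately exponential growth at rates m and w, once some wildtype exists, W/M grows by a factor of exp[(w − m)t]. A worse mutant is therefore overtaken faster. This competition occurs within cells and requires no spread. Eventually N can look normal while consisting mostly of W.

Because N alone cannot separate the terms, we need f = W/N. Sequence DNase-treated input and timed samples by RT-PCR across the substitutions, including controls without reverse transcriptase. At each substituted base, f is approximately wildtype peak height divided by summed heights. Sanger traces may miss values below 0.1 to 0.2, and residual input dilutes f unless N clearly exceeds a polymerase-dead control.

Rising f implies w > m, so the mutation is costly in fly cells too, and N cannot represent its fitness. Repeat from a fresh, verified clone. Tolerance requires persistent substitutions, no compensatory changes elsewhere, and early growth matching the parent.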